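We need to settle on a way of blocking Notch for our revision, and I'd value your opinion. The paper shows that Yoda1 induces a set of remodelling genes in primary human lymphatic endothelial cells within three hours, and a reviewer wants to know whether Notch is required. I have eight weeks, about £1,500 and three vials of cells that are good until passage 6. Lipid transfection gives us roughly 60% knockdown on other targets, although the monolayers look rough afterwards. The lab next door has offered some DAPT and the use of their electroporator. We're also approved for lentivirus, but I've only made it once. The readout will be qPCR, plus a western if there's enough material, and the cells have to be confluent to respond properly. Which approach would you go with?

I'd use DAPT. It suits a three-hour response and lets you block Notch after the cells reach confluence, leaving the monolayer intact.

- Expand one vial and freeze backups, then pilot 10 µM DAPT added one to two hours before Yoda1 and left in. Keep total DMSO matched and at or below 0.2%.
- Run vehicle, Yoda1, DAPT and both in three or four independent experiments, comparing Yoda1 induction with and without DAPT, since baselines may shift.
- Confirm the block with HES1 and HEY1 qPCR, and spend your western material on cleaved NOTCH1 (Val1744).
- Check Yoda1 calcium entry with fura-2, with and without each inhibitor at the same doses and timing. DAPT may reduce that entry, so losing only a third or so of the induction wouldn't by itself implicate Notch.
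- Repeat the key comparison with the ADAM10 inhibitor GI254023X at 5 µM, which blocks Notch1 cleavage and appears to spare calcium entry, and with CB-103, piloted at around 10 µM. CB-103 inhibits the Notch transcription complex, which helps answer the objection that both proteases have other substrates.

That should take four or five weeks and fit your budget. If the borrowed DAPT doesn't suppress cleaved NOTCH1, buy fresh before interpreting anything.

If the reviewer explicitly wants genetic evidence or a named receptor, electroporate two separate NOTCH1 siRNAs and a control, seed densely and stimulate at 48 to 72 hours. Start that pilot in week one. Lentiviral dominant-negative MAML1 is a stronger test of canonical Notch signalling, but I'd only attempt it on this deadline if someone can give you working virus.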